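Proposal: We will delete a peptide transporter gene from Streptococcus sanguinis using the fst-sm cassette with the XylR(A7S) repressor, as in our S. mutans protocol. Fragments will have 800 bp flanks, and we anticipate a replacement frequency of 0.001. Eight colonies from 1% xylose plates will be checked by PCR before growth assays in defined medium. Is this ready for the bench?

Review: The screen size has been carried across a species boundary along with the construct. How well an inducible lethal gene separates induced from uninduced cells depends on its host as well as its sequence, so a protocol can be copied faithfully and still leave far more survivors.

Here the survivors would be cells that keep the cassette. A7S gives about 10,000-fold selection in S. mutans, but nearer 50-fold in S. sanguinis. Only about one colony in twenty would be correct, and eight picks would miss roughly two times in three.

Please revise before starting. XylR(A7T), one residue different and often no better in S. mutans, gives about a thousandfold in S. sanguinis. In S. gordonii it does the same, while A7S essentially fails. Differing repressor stringency may be responsible.

Make sequence-confirmed A7T the first choice, and compare it with A7S at the transporter locus. These estimates rest on single strains, and some sites defeat otherwise sound cassettes, so allow for no selection at all. Count several clones with and without xylose. Eight picks are ample once the ratio reaches 1,000 with normal uninduced growth.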